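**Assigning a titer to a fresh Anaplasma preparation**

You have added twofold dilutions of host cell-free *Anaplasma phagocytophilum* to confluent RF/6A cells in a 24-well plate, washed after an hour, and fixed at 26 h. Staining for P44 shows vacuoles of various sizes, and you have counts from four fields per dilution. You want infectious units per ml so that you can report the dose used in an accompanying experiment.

Repeat the titration with your next preparation, adding chloramphenicol to 105 µM (34 µg/ml) at 16 h and leaving it on until fixation.

Vacuoles do not fuse, so each represents one infectious unit until bacteria start leaving by exocytosis at about 18 h. Release then removes primary vacuoles and seeds small secondary ones. By 26 h, expect counts roughly fourfold too low. That figure is not a correction factor, so it cannot rescue your existing plate. Release requires bacterial protein synthesis, which is why the drug keeps vacuoles full.

1. Use the inoculum immediately, since about half its infectivity disappears within an hour in medium at 37°C. Genomes persist, so qPCR is no substitute.
2. Add duplicate twofold dilution series to confluent cells at time zero. Centrifuge at 1,000 × g for 3 min and incubate for 1 h.
3. Wash twice with warm buffer, add antibiotic-free medium, and incubate at 37°C with 5% CO₂.
4. Add the chloramphenicol to every titration well at 16 h.
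5. Fix at 24 to 26 h in ice-cold methanol for 10 min.
6. Count vacuoles positive for both DAPI and P44. Average four fields per dilution, using wells with fewer than 50 vacuoles per 40× field.
7. Calculate infectious units/ml as mean vacuoles per field × (well area ÷ field area) × fold dilution ÷ inoculum volume in ml.

Counts should halve with each dilution. In parallel paraformaldehyde-fixed wells, outline vacuoles with vimentin staining and confirm that they are full, perinuclear and negative for the late marker APH_0032. Empty, marker-positive vacuoles at the cell surface, or clusters of single-bacterium vacuoles, suggest a late or failed block.

These timings rest on one strain. For another, transfer hourly supernatants onto fresh cells to find when release starts, and treat about two hours earlier.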